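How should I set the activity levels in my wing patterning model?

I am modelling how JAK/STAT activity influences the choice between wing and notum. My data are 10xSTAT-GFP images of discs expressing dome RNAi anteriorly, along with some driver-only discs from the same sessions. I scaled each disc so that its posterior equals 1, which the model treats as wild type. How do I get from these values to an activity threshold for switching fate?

Best answer: Rescale before fitting, because your value of 1 is probably above wild type. JAK/STAT normally limits transcription of its ligand, Unpaired. Cells lacking Dome make extra ligand that they cannot respond to, and it stimulates the posterior. That can be enough to reduce mirror and induce ectopic wing, so your model could learn that normal activity converts notum into wing.

For each region, calculate activity as its background-subtracted GFP divided by the mean background-subtracted GFP of that region in stage-matched, driver-only discs. Expect anterior values below 1 and posterior values above 1. Where control signal is near background, use the difference instead of a ratio.

Next, score mirror and Nubbin in discs imaged for the reporter, and fit fate against local activity. Let ligand production increase as signalling falls, and check this with an upd in situ. Keep the strength and range of that effect as free parameters, since neither is established.

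To test the model against local inhibition, use Dome lacking its intracellular domain. It traps Unpaired and avoids stimulating neighbours, though it may inhibit less completely.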